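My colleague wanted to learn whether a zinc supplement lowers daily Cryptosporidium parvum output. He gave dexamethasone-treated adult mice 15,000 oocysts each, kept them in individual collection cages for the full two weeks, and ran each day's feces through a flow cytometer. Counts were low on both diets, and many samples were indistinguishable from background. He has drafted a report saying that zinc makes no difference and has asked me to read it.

The conclusion does not follow, because the control diet left almost nothing to reduce. The collection cages are a likely contributor. Living alone can cut shedding in such mice severalfold to tens of times, whichever instrument does the counting. Nobody knows why, and the evidence is limited, so he should check by piloting untreated mice alone and in fours with one inoculum batch.

For the repeat, I recommend these steps:

1. Keep four marked mice per cage throughout, and randomize diets to whole cages within each shipment.
2. Give up complete daily collections. Put each mouse in a clean beaker for about ten minutes on each sampling day, and express counts per gram.
3. Calculate numbers from the grouped pilot, then multiply by 1 + 3ρ, trying several values for the correlation ρ between cagemates.
4. Take log(mean + 1) of each animal's counts, zeros included, and fit diet with a random cage effect.

He should judge zinc only after confirming that roughly nine in ten controls shed, at the intensity he planned for.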